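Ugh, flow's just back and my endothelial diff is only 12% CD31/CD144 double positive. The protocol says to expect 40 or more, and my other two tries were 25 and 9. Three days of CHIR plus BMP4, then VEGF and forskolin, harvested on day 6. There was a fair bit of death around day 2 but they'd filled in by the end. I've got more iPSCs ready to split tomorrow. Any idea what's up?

My best bet is that CHIR dose and starting density are mismatched for your line. Some day 2 death is normal, but heavy loss can leave non-endothelial cells to fill the gaps, and would fit your variable yields.

Tomorrow I'd seed a small grid: 4, 6 and 8 µM CHIR at about 25,000, 40,000 and 60,000 cells/cm², keeping BMP4 at 25 ng/ml. Use undifferentiated, 70 to 80% confluent iPSCs, with ROCK inhibitor for the first 24 hours. Include spare wells to stain for Brachyury after two days of CHIR.

- If Brachyury is patchy or death is heavy, induction is the problem. Pick the condition with the best staining and survival, and use fresh CHIR and BMP4 aliquots.
- If Brachyury is widespread but yield stays low, suspect the VEGF step. Use fresh VEGF-A165, typically 200 ng/ml with 2 µM forskolin in this protocol, and change it daily.
- If you see plenty of endothelial patches but flow disagrees, suspect the harvest. Trypsin can strip CD144, so use brief Accutase and a viability dye. Check today's plots for CD31 positive, CD144 negative cells.

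If nothing improves, try adding 10 µM SB431542 during the VEGF stage, or another clone. Meanwhile, 12% is enough to enrich with CD144 beads and expand on fibronectin, if you have cells left.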